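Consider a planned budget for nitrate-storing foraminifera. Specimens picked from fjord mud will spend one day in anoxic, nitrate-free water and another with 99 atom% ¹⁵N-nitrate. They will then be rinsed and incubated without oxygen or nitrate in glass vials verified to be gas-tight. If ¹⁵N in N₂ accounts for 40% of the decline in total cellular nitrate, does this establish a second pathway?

Escaping gas is the obvious worry, but the verified vials dispose of it. More important is that the tracer enters a stock that existed before the experiment. Whatever survives of that stock is consumed too, yielding products with no label. Here, nitrate brought from the fjord would count toward the decline but add no excess ¹⁵N to the gas. Denitrification would be underestimated, and the shortfall mistaken for another pathway.

In diatoms, starvation and reloading can leave the store only about half labeled. For these foraminifera that is grounds for suspicion, and a measurement will settle it. Extract at least three groups of rinsed specimens at time zero and determine f, the ratio of ¹⁵N-nitrate to total nitrate. Count labeled gas as excess ²⁹N₂ plus twice excess ³⁰N₂, and divide by f. An f of 0.4 would close the budget, whereas 0.8 would leave half unexplained. Seek other products only for the gap that remains after this division.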